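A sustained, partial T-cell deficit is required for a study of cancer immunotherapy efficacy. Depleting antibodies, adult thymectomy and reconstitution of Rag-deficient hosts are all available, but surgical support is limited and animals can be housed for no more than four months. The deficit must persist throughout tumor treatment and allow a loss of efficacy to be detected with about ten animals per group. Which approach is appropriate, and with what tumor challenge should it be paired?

Use adult thymectomy followed by one short course of depleting antibodies, paired with established subcutaneous MC38 and anti-PD-1 in C57BL/6 mice. Depletion creates the deficit, and removing the thymus keeps recovery incomplete. Thymectomy alone gives only a mild deficit, while intact mice repopulate after antibodies clear. Ordering thymectomized and sham-operated animals from a vendor avoids the need for local surgery.

Have surgery done at six to eight weeks of age. After recovery and acclimation, a reasonable starting regimen is 100 µg each of anti-CD4 (GK1.5) and anti-CD8 (2.43) intraperitoneally, once or twice. Wait about six weeks so that residual antibody is unlikely to deplete responding cells, then confirm the deficit with absolute blood counts, using noncompeting staining clones. Aim for under a fifth of normal, since milder deficits can leave MC38 responsive. A small dose pilot is worthwhile. Two weeks of acclimation, six of washout and five of tumor study fit within four months.

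Implant 500,000 MC38 cells in the flank and give 200 µg of anti-PD-1 every three days for three or four doses. Just-palpable tumors can respond even in depleted mice, hiding the deficit. Responses of larger tumors vary between labs, so pilot several starting sizes in both hosts, including 100 to 200 mm³. If none separates them, pilot thigh tumors at 100 to 150 mm³ with 12 Gy locally plus 4 mg/kg intraperitoneal cisplatin, starting anti-PD-1 two days later.

Randomize control and deficient mice to anti-PD-1 or isotype, and test the interaction on tumor growth rate. Ten per group will only reveal a large loss of efficacy, so controls must respond strongly. A resistant tumor such as B16-F10 leaves little benefit to lose, though after chemoradiation it may expose a mild deficit. Repeat the counts at endpoint and check for thymic remnants.

If thymectomized mice are unobtainable, use repeated low-dose antibodies, accepting that partial depletion is hard to hold steady and also hits the cells that therapy expands. Rag reconstitution is better when you need to define the transferred populations, but homeostatic proliferation, a narrow repertoire and possible colitis complicate interpretation.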